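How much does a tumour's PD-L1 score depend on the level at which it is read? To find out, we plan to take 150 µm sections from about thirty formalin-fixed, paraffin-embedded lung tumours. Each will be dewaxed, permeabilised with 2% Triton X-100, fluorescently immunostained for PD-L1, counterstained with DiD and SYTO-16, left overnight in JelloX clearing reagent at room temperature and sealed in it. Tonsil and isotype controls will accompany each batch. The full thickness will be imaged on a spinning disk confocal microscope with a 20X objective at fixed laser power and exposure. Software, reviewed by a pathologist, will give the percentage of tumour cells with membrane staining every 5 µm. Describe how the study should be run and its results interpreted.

Run the study as planned, and interpret differences between levels that exceed counting error as local variation in PD-L1 expression. Accept batches in which tonsil stains properly through its thickness and the isotype control is negative. Score at least 100 viable tumour cells per plane, preferably many more. For each tumour, report the score against depth, its mean and range, and whether it crosses the 1% or 50% threshold. Then give the proportion of tumours that change category, with a confidence interval.

Scattering could imitate a depth effect if deep membranes became too blurred to score. However, clearing reduces the refractive index differences that cause scattering, and 150 µm of cleared tissue is a short path for a 20X objective, so cells should remain resolvable throughout.

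Planes 5 µm apart share cells, which makes the tumour the unit of analysis. A flat profile means that one level represents that piece of tissue well, whereas a profile crossing a threshold means that the level chosen could change the treatment category.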